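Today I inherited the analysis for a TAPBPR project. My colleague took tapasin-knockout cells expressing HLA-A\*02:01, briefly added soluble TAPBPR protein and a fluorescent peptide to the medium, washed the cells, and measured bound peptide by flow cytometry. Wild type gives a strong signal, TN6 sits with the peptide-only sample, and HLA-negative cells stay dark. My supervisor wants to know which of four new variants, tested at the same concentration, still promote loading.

Can I take TN6 at face value here? The case that would worry me is transfection of full-length TAPBPR, with recovery of surface HLA as the readout. The native transmembrane domain and tail keep the protein largely in the ER and Golgi, and there TN6 still rescues HLA-A\*02:01, probably by helping nascent molecules. For that experiment I would move the luminal domain onto the HLA-G transmembrane anchor, so that it reached the surface and rescue became sensitive to TN6.

But this TAPBPR was added briefly to the medium. It meets HLA that has already folded and arrived at the surface, and it has no part in assembly in the ER. Binding folded HLA is exactly what TN6 has lost, which fits its position beside the peptide-only sample.

I can analyze these files in the ordinary way, with no new constructs. I will gate live single cells, subtract peptide-only fluorescence, and express each variant as a fraction of the corrected wild-type signal. Those reproducibly above TN6 will be reported as promoting loading.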